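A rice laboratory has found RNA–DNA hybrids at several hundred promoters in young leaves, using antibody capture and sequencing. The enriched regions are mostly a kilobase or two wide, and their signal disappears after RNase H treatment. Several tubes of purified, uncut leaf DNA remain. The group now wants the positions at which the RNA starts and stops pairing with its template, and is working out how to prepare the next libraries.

Reads begin where DNA was broken, and S9.6 recovers only fragments retaining a hybrid. Restriction cuts therefore report restriction sites. For read starts to report boundaries, an enzyme must cut hybrid–duplex junctions while sparing the hybrid. Mung bean nuclease largely meets both conditions and removes the displaced strand. Hence, digest with 5 U per 100 µl overnight at 37 °C, then purify, sonicate, capture and sequence strand-specifically. Sonication breaks scatter, so read-start pileups mark junctions. S1 is no substitute: it shifts boundaries and gives less faithful maps, possibly by attacking hybrids, though that is unproven.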